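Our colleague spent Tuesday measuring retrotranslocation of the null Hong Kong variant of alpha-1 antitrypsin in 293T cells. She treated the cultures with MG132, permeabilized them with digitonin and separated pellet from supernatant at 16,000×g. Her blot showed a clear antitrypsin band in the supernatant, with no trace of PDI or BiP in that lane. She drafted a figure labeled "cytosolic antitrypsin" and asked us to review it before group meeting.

The label claims more than the blot shows. Her spin removes bulk ER but leaves small vesicles and membrane fragments suspended, and antitrypsin inside them has never crossed back over a membrane. PDI and BiP mostly stay in the ER, so their absence cannot exclude such carriers. For now, the band is an upper bound on the free antitrypsin extracted. The excess could be slight or could be the entire band. Evidence on its size is limited and qualitative, so she should measure it as follows.

1. Permeabilize about two million cells for 10 minutes on ice in 100 µl of isotonic buffer with 0.01% digitonin.
2. Centrifuge at 16,000×g for 10 minutes at 4°C, keeping the pellet and some supernatant.
3. Centrifuge the rest at 100,000×g for 30 minutes at 4°C, keeping both fractions. This is the most important addition.
4. Blot all fractions. The last supernatant should retain Hsp90 and lack PDI, BiP and the vesicle marker ERGIC-53.
5. Digest portions of both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C. Free antitrypsin should vanish and enclosed antitrypsin should survive. A parallel tube with Triton X-100 confirms that the protein is digestible. Detergent-free immunodepletion, beside an irrelevant antibody, gives an independent check.
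6. Correct for cell equivalents and calculate soluble cytosolic fraction = final supernatant / (final supernatant + both pellets).

Antitrypsin that sediments at high speed and is digested only with detergent is inside vesicles. The pellets may also contain cytosolic aggregates or surface-bound protein, which this calculation does not count as soluble. Protease protection and flotation can help identify them.

Because she used MG132, her legend should describe accumulation under proteasome inhibition. To call it retrotranslocation, she also needs evidence that the free protein once entered the ER, such as glycan addition followed by removal.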